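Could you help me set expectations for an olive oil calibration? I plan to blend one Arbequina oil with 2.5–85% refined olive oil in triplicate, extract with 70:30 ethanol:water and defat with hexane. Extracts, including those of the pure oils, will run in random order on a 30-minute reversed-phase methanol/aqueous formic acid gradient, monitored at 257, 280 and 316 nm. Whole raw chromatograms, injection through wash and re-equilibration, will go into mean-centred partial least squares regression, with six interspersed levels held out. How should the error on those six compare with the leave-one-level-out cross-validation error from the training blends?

Refining strips out most polar phenolics, so the Arbequina peaks should shrink roughly linearly as refined oil is added. Partial least squares weights the time points that covary with that proportion. The dead volume, wash and re-equilibration could contribute irrelevant signal, but mean-centring removes their constant part, and random run order keeps drift from tracking composition. Any remaining noise affects both error estimates alike.

Your six held-out levels are interpolations between the same two oils, and leaving out whole levels keeps replicates from flattering the cross-validation. Expect the two errors to be similar. The held-out error may be slightly lower, since cross-validation must extrapolate at the end levels, although six levels will give some scatter either way.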